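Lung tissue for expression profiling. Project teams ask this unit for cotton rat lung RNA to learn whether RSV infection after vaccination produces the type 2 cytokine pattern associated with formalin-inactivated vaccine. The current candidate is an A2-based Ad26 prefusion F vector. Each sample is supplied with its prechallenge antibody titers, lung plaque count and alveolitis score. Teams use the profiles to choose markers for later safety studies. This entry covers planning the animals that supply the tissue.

Obtain the tissue by pairing subgroup B challenge with borderline vaccination. After A2 challenge, nearly all seropositive lungs are protected, so their profiles would describe protection. Tenfold more A2 scarcely helps and tends to add background inflammation.

1. Pilot each lot in two- to threefold steps for about 75% seroconversion, because the suggested window derives from one vaccine and one B strain.
2. Vaccinate mainly at 2×10⁵ to 6×10⁵ viral particles, preferably low, since 10⁶ largely cross-protects. Retain protective-dose groups, as pathology can occur without culturable virus.
3. Give 10⁵ pfu of B Wash 18537 at week seven and harvest five days later. The mismatch lets weak responders become infected.
4. Divide the seropositive, infected lungs required by their pilot fraction. Expect half or more of the animals to fall outside this category.
5. Profile seronegative infected, seropositive infected and seropositive protected lungs separately, because pooling dilutes differences. Binding or neutralizing antibody counts as seropositive.
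6. Compare each with mock, prior-infection and formalin-inactivated controls. Confirm significantly greater alveolitis in the last, or the markers have no disease reference.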